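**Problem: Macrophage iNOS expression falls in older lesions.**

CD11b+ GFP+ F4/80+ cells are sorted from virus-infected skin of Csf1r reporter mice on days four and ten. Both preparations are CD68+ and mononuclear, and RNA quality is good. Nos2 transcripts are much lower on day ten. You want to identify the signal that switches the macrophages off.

**Possible cause:** The sorted population has changed. Ly6G+ cells, probably not of monocyte origin, can meet every criterion above and overtake monocytes in week two. They could dilute the Nos2 signal even if no monocyte changed its expression.

**Remedy:** Check composition before screening signals.

1. Add Ly6C and Ly6G antibodies at both times. Choose 1A8, since RB6-8C5 detects both antigens.
2. Select CD11b+ singlets negative for CD19, CD90 and NK1.1.
3. Divide Ly6C+Ly6G− from Ly6C+Ly6G+ cells, then judge macrophage markers against fluorescence-minus-one controls.
4. Sort the subsets separately and remeasure Nos2.
5. If possible, test their CX3CR1 reporter expression, using different mice when both reporters are GFP. A negative result makes monocyte origin unlikely.

**Interpretation:** A decline within Ly6G− cells justifies looking for a regulatory signal. Stable expression there, with a growing Nos2-low Ly6G+ fraction, points to dilution. Until you know, label the samples "CD11b+ myeloid cells."

This overlap is well described in just one viral model. Rule it out if Ly6G+ cells are scarce on both days.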